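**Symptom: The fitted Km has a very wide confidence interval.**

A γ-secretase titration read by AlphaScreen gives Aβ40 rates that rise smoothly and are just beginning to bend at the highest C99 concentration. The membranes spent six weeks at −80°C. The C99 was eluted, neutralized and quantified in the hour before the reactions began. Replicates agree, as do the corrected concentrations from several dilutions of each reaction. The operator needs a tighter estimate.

**Remedy:** Extend the substrate range. An unreliable Km can come from C99 that has been stored frozen, especially for over a week, when apparent aggregation makes the lowest points erratic. Here only the membranes were stored. The substrate went straight from purification into the assay, and the samples dilute proportionally.

The ordinary explanation therefore applies: without a plateau, the fit cannot separate Km from Vmax. Repeat the same procedure with higher C99 concentrations until the rate levels off, then refit v = Vmax[S]/(Km + [S]).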